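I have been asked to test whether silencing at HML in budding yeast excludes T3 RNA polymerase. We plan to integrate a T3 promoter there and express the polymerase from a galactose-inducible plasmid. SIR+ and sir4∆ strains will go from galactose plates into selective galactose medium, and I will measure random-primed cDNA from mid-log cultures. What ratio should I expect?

My probe will have been working for many generations before I take a single reading. Given long enough, a hindered process can gain on an unhindered one, and the final gap says little about the hindrance. I remember this from meiosis: some yeast mutants that make few DNA breaks recover their chromosome pairing structure during a long arrest, probably because breaks keep accumulating, and so pass for mild mutants.

For me, the long wait starts on the plates, and the lagging process is transcription in SIR+ cells. I suspect I would get a small ratio and wrongly decide that HML barely excludes the enzyme. I can't put a number on it for T3.

The related T7 polymerase gives me good grounds for suspicion. Silenced HMR blocks it strongly at first and then leaks, with repression of about 200-fold at two hours but only about 2.5-fold under continuous induction. So I will keep galactose out of the plates, grow starters in 2% raffinose, and add 2% galactose at OD600 0.7. I will sample before induction and at 0.5, 1, 2, 4 and 8 hours, alongside one continuously induced pair. If T3 also escapes, the early ratios should be much larger, and I will report those with their times.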